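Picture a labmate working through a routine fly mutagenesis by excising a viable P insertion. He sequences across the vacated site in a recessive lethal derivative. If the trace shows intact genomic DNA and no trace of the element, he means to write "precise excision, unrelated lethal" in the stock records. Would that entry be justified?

The telling detail is that "unrelated" would rest on one local trace, with no mapping. The line can still be an allele. It might even hold a tiny indel 1–2 kb off, although that has been seen with only one insertion.

He should test both derivative and parent over a deficiency for the locus. Survival of both sends the search elsewhere. Death of only the derivative calls for sequencing the entire gene and its surroundings against the parent, with any new change counted as a suspect. Until then, he should write "unmapped" and retain the stock.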